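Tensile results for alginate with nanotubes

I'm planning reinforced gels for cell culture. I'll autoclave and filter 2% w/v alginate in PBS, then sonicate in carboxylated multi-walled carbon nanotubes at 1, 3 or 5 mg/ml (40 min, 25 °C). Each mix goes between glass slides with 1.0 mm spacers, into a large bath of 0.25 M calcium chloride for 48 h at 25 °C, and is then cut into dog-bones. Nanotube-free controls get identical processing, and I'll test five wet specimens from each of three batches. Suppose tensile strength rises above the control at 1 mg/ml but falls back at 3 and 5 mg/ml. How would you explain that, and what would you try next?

Calcium-bath setting was developed for plain alginate and relies on mobile calcium reaching available guluronate blocks. Nanotubes could interfere by binding calcium or obstructing diffusion. However, at a rough 1 mmol of carboxyl groups per gram, the highest loading adds about 5 mM, against roughly 100 mM from alginate and a large 250 mM calcium reservoir. The tubes occupy only about 0.3% of the volume, too little to block ions. Calcium enters from the slide edges, but 48 hours should suffice for ordinary slide widths. Incomplete setting is therefore unlikely to explain the decline.

Reinforcement also relies on the filler staying dispersed. Salt in PBS screens the nanotubes' charge, calcium can bridge them, and a fixed sonication treatment separates them less completely as loading rises. Even a few large bundles can initiate tearing, so this effect could readily cancel the gain.

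The likeliest explanation is that dispersed nanotubes carry load at 1 mg/ml, whereas agglomerates act as stress concentrators at 3 and 5 mg/ml. The next step is to bracket the optimum with 0.5, 1, 1.5 and 2 mg/ml and examine gels and fracture surfaces for clumps. Dispersing the tubes in water before adding alginate and salts would then test whether better dispersion restores strength at higher loadings.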